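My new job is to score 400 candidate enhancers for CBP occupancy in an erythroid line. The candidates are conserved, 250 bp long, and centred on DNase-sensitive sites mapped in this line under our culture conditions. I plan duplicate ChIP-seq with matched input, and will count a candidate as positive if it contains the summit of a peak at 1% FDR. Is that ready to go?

Amplified DNA in a cell line is the familiar worry, but the matched input accounts for copy number. What catches my eye is that a significance threshold makes the final decision, though it can't say how many calls would be confirmed. Across a whole genome, a co-activator's list can contain a quarter or more of peaks in inaccessible DNA. They're mostly distal and validate poorly, and the explanation is still missing. An enhancer survey sounds vulnerable.

For that to hurt me, though, closed regions would have to be eligible for scoring. All 400 candidates are open in these very cells, so any peak that I count already overlaps accessible chromatin. An accessibility filter would have nothing to remove. I'll start the ChIPs and score them as planned.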